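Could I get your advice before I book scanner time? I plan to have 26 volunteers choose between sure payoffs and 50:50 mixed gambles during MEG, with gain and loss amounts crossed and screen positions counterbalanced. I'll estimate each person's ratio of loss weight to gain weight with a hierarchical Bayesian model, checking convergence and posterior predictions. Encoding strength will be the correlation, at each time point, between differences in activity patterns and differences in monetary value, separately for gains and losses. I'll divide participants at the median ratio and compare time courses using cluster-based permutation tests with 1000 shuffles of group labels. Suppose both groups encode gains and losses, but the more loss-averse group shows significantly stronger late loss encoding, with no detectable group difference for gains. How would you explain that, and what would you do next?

If this result proved misleading despite good convergence and valid permutations, the fault would most likely lie in what the neural correlation represents. Loss amount also predicts rejection, difficulty and response time, and it predicts choice more strongly in people who weight losses heavily. Late decision activity could therefore resemble stronger loss encoding. Counterbalancing positions removes a consistent left-right motor signal, but leaves an abstract accept-or-reject signal intact. This could matter if the cluster lies close to the response, although it would qualify the interpretation while leaving the association with behaviour standing.

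The median split is another candidate, since people just either side of the cut are nearly alike. However, the groups are defined without the MEG data, and shuffling their labels controls false positives. Splitting mainly costs power. With 13 per group, a significant effect may be overestimated or influenced by a few people, but the split itself is unlikely to have created it.

Cleaner recordings in one group could also raise its correlations. That should strengthen gain encoding and early responses too, so it is a poor explanation for a large difference confined to late losses. Still, a nonsignificant gain comparison does not establish that the loss and gain effects differ.

The likeliest explanation is that more loss-averse people represent potential losses more strongly or persistently during evaluation, consistent with the extra weight losses receive in their choices. This is an association and does not establish cause, and the cluster's edges do not give a precise onset. The plan justifies booking the scanner. The next steps are to test the group difference in loss-minus-gain encoding directly, relate encoding to the continuous ratio, and repeat the analysis with choice and response time as covariates and with response-locked data. Separating gamble viewing from responding with a short delay would make those checks cleaner.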